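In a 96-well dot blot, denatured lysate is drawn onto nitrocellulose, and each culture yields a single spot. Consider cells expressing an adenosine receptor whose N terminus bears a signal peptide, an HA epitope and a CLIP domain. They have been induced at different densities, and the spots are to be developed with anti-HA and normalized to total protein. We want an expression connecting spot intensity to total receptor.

Each spot gives S = pM + qU, where M and U are mature and immature receptor, and p and q describe antibody recognition. S reliably tracks M + U only when p ≈ q. With anti-HA here, p can approach zero despite denaturation, hiding the predominant form.

Use anti-SNAP/CLIP, first on a gel blot. Identify M as the band replaced by a faster one when about 6 µM tunicamycin accompanies induction. Calculate (M + U) / loading signal, and confirm that anti-SNAP/CLIP spots, minus parental background, follow it. Evidence across constructs is thin, so test anti-HA alongside.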